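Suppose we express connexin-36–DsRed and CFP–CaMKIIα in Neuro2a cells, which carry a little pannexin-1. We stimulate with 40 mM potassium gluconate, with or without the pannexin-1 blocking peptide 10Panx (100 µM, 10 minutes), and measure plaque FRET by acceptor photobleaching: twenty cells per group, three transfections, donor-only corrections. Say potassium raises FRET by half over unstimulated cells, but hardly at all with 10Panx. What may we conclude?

Let's ask what else could make the potassium response disappear. Might any peptide do it at 100 µM? That is only about 0.1 mg/ml, negligible osmotically, and the accompanying counterion should barely shift a buffered medium. To explain our result, a short extracellular peptide would have to abolish nearly the whole response within ten minutes through some general effect. That is unlikely, and scrambled peptide would check it cheaply.

Next we consider selectivity, since 10Panx can partly inhibit connexin channels and we are overexpressing one. We would need Cx36 hemichannels both to drive the response and to be strongly blocked. That is possible, but cross-inhibition is usually modest, making it the weaker explanation for near-complete suppression. Low pannexin-1 abundance is no obstacle, because a few large-pore channels can release enough ATP to amplify calcium signalling.

So we may conclude that potassium increases Cx36–CaMKIIα proximity at plaques through a 10Panx-sensitive step, most likely involving pannexin-1. We have not shown direct binding, or that calcium enters through pannexin-1 itself. To strengthen the claim to a requirement for pannexin-1, we would show that its knockdown or knockout removes the response too.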